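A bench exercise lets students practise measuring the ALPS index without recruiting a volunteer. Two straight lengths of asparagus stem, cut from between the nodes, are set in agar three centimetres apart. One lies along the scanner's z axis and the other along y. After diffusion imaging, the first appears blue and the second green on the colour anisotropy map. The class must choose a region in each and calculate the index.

Whether colour is a sufficient guide depends on the structure of the specimen. Beside the human ventricles, left–right axons thread through the projection and association tracts. They add diffusion along x and exaggerate the index, although the voxels stay blue or green. Brain measurements therefore call for a map that exposes crossings, for example one darkened where the second eigenvalue divided by the third is above roughly 1.8.

Between the nodes of a stem, however, the vascular bundles and elongated cells run lengthwise. These two pieces are also well separated, so no voxel contains both. With no strands crossing along x, ordinary placement by colour is appropriate.

Draw a small region inside each stem, away from the edge so that agar is not averaged in. Read Dxx and Dyy from the blue piece, and Dxx and Dzz from the green piece. Add the two Dxx readings and divide by the sum of the other two. All four describe movement across the grain of similar tissue, so the answer should be close to one.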